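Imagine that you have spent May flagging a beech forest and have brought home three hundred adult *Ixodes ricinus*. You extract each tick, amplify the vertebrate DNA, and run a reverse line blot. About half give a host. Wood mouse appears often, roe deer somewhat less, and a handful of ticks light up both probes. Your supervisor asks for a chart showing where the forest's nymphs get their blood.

Before you draw anything, count the meals. Each adult fed as a larva and again as a nymph. Ticks digest blood inside midgut cells, where remnants can last through two molts, and the larval host may show up about as often as the nymphal one.

Now take a tick showing only mouse. Surely that is the newer meal? Look at all your blanks. This assay misses meals routinely, and it can miss the newer while catching the older. Call every mouse nymphal, and you credit mice with feeding nymphs when they may have fed larvae.

So title your chart "larval or nymphal meal, stage unresolved." Keep both mouse and deer in mixed ticks, provided negative controls are clean and cross-hybridization is excluded. Count each host once per tick, divide its detections by all host detections, and call the result a share of detected meals.

The evidence for carryover is modest, and other laboratories report mixed findings, so your forest may differ. Check, and answer your supervisor, by collecting feeding nymphs from the animals themselves.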